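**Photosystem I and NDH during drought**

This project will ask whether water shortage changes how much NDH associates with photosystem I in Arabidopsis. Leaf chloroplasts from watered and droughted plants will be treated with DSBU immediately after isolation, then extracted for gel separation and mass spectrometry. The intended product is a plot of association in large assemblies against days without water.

Use 1 mM DSBU and extract with 1% SDS, even though SDS is normally kept away from complexes.

1. Cross-link for 2 hours at room temperature, at the same dose throughout, so that time points are comparable.
2. Extract in SDS for 20 minutes at room temperature. Digitonin would base the plot on depleted lanes, since its yield declines with rising DSBU when linking precedes solubilization, though not when it follows.
3. Run a large-pore gel with 0.1% SDS in the cathode buffer, omitting Coomassie. This is a serviceable starting setup.
4. Check one batch against mild detergents by mass spectrometry. SDS gives more protein and cross-links at 2–9 MDa, but how reliably it wins is still open.
5. Look for photosystem I and NDH subunits in the same slices and for peptides linking them. Missing links don't prove separation, as even abundant complexes can lack them.
6. Record apparent masses, because SDS conditions may slow each complex independently. Plot co-migration as candidate association, and mark where links between the two support it.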